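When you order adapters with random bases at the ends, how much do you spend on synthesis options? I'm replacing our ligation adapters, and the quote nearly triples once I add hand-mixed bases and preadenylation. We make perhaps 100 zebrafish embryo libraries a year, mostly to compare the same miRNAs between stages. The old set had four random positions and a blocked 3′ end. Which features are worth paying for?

I'd pay for the four random positions and the 3′ block, skip hand mixing, and preadenylate in house. Machine mixing skews the base proportions somewhat, but you're comparing the same miRNAs between stages, so that bias largely cancels. Hand mixing matters more when comparing different miRNAs within a sample.

The 3′ adapter does need adenylating for ATP-free ligation. Order it with a 5′ phosphate and the block, then treat it with Mth RNA ligase and ATP, typically 100 pmol per 20 µL for an hour at 65°C, followed by five minutes at 85°C. Clean it up on an oligo column and check for the roughly one-base shift on a 15–20% urea gel. At 5–10 pmol per library, you only need about 1 nmol a year. Ask for an itemized quote, though, because if vendor adenylation costs little more than a kit and an afternoon, it's worth buying.

HPLC purification is a reasonable extra for the 3′ adapter. Order enough of both adapters for the whole study and freeze aliquots, and avoid switching lots within a stage series, where a change in bias could look developmental.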